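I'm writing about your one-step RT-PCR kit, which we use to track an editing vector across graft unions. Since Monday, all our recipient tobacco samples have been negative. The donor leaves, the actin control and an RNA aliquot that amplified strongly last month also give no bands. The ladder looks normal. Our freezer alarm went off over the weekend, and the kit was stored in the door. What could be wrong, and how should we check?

The likeliest cause is that the kit's enzyme mix lost activity when the freezer warmed. The door warms first, and reverse transcriptase is usually the most sensitive component. Since actin and your proven RNA also failed, treat every result since Monday as invalid and keep the grafts, which may be fine.

Degraded RNA is the next possibility, especially if the old aliquot shared that freezer. Less likely is a setup problem, such as a changed cycler program or a bad batch of water. The normal ladder largely clears the gel and stain.

You can separate these in one run with actin primers, fresh water and new primer dilutions. First check that the program still includes the reverse transcription step, then set up:

- The suspect kit with your old RNA and with freshly extracted donor RNA.
- A kit stored elsewhere with the same two RNAs.
- The suspect kit with previously working cDNA or diluted actin amplicon, added last and away from the other tubes.
- A no-template control for each kit.

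If only the other kit amplifies RNA, replace yours. A band from the DNA template then points to the reverse transcriptase, while no band means the PCR components failed too. If both kits work only with fresh RNA, re-extract your samples. If neither works, run the RNA on a gel to look for two sharp main ribosomal bands, then try other primers and another cycler.

Please don't compensate with extra enzyme or cycles, because a weakened kit could recover actin yet miss low vector levels in recipients. While waiting for a replacement, you can use a separate reverse transcriptase with random hexamers, followed by ordinary PCR. Freeze this week's leaf samples at -80°C to preserve the time point.

Store the new kit at the back of a manual-defrost -20°C freezer. Before retesting recipients, confirm that it detects donor RNA diluted 1:100. For a replacement request, send us the lot number, freezer log and gel image.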